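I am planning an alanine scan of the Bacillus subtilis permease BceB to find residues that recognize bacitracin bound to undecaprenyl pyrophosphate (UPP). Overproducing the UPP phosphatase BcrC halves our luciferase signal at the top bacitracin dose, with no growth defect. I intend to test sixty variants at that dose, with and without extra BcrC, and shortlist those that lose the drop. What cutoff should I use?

Your twofold drop was measured only at the top dose, where reduced output and reduced sensitivity cannot be told apart. Extra BcrC can halve a reporter's output nonspecifically in normally growing cells, so any cutoff might rank variants on something unrelated to UPP recognition.

Validate the assay first. Build a bcrC deletion to accumulate UPP, and complement it. Express bceAB from an independent promoter to remove feedback. Read luminescence per OD at about 30 minutes across subinhibitory doses, including zero.

Inspect the raw plateaus, normalize each curve between its own extremes, and fit y = 100/(1 + (EC50/dose)^h), with midpoint EC50 and slope h. Use an extra sum-of-squares F test to ask whether the strains need separate midpoints. Proceed if the deletion lowers the bacitracin EC50 without changing curve shape, the mersacidin response or the PsdAB response to nisin.

Then shortlist responsive variants whose EC50 ratio between backgrounds reproducibly differs from the unmutated protein's ratio. These will be candidates only, since reporters cannot prove binding. The approach has a mixed record across laboratories, so pilot it before ordering sixty constructs.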